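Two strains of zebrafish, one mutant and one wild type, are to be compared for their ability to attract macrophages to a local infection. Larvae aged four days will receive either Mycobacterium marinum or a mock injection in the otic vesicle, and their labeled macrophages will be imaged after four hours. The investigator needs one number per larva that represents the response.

Count macrophages both within and around the vesicle, and use the sum.

1. Why is the interior insufficient? At four days, recruited cells enter less readily and linger nearby, so omitting them can mask strain differences. How many would be missed is not established.

2. How is the outer region handled? In pilot wild types, find the distance from the wall where infected and mock densities converge, and use it throughout. Subtract each strain's mean mock sum from its mean infected sum.

3. What change would permit counting only inside? The investigator could inject at three days, when entry is easier.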